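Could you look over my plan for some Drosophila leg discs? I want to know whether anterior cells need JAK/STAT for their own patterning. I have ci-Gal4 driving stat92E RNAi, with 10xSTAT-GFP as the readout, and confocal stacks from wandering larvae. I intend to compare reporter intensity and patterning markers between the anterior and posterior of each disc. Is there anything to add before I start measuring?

Add separate driver-only discs, because your posterior cells may have changed too. In the wing disc, JAK/STAT restricts expression of its own ligand, Unpaired (Upd). Anterior stat92E or dome RNAi releases extra Upd, raising posterior signalling enough to alter fate. Whether the leg does this needs checking.

1. Image stage-matched controls and knockdowns with identical settings. Divide each compartment's background-subtracted GFP by that of the same compartment in controls. An elevated posterior would go unnoticed in your internal comparison and would exaggerate the knockdown.

2. Run upd in situ hybridization from early to late third instar. Stronger anterior expression together with raised posterior GFP would suggest the same feedback.

3. Score posterior patterning markers against the control discs as well.

4. Repeat the cross with dominant-negative Dome, which lacks the intracellular domain. It traps Upd while blocking the pathway, and in the wing it has no comparable effect on neighbours. Its block may be milder, but it better suits your question about what anterior cells themselves need.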